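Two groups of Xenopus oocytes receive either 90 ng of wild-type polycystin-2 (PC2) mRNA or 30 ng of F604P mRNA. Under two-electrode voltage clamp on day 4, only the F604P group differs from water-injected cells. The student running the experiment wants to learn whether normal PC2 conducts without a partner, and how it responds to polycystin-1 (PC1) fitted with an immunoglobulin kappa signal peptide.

Question 1. Has he shown that wild-type PC2 needs a partner, and what should he do next?

He has not, because he looked too soon. A 90 ng injection that yields nothing on days 3–5 can yield clear current on day 7. He should repeat it with enough cells to last the week, taking ND96 with antibiotic at 16–18 °C as a customary starting medium. Since the schedule derives from just one laboratory, whose oocytes were constantly shaken, he should bracket it with 30, 60 and 120 ng and a day 5 sample.

He should bathe healthy cells in buffered 100 mM NaCl, leaving out calcium because it inhibits the current. Holding at −50 mV, he should measure at the end of 400 ms steps covering −100 to +100 mV in 20 mV intervals.

Question 2. Could he save time by testing PC1 on F604P?

That could reverse his conclusion. With wild type, this PC1 construct approximately doubles current and surface expression and weakens outward rectification. With F604P, inward current falls, rectification strengthens and surface expression stays the same. The mutant is only a comparison, and should stay at 30 ng because twice that can kill most oocytes by day 5.

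Question 3. What would show that a late current belongs to PC2?

It must exceed that of equally old water controls. The best evidence is suppression by a 1:1 co-injection of the pore mutant D643K, which alone should leave background unchanged. Scaled PC2 and control curves should also separate above roughly +25 mV, and KCl should straighten the PC2 curve. In 100 mM chloride salts of K⁺, Na⁺, Ca²⁺ and NMDG⁺, he should expect reversal near −4, −11, −36 and −51 mV, adding 10 µM T16A(inh)-A01 to lessen chloride contamination. Finally, an extracellular tag should stain on unpermeabilized cells.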